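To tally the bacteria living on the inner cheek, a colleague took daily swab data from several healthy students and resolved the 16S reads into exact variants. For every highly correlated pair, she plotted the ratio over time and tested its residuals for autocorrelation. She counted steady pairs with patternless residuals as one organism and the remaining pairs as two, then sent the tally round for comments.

Her correlations make a useful shortlist, but either verdict could be reversed. Unrelated neighbours on the cheek can track within sampling noise, and variants sharing cells can drift when resident strains carry them in unequal proportions.

She should classify both members of every pair, including those she split, and BLAST them against whole genomes of the assigned and related taxa. Tight pairs present exactly at separate loci in one genome count once. Pairs fitting different taxa, and each other's genomes poorly, count twice. Close variants never found together should be tallied both ways.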